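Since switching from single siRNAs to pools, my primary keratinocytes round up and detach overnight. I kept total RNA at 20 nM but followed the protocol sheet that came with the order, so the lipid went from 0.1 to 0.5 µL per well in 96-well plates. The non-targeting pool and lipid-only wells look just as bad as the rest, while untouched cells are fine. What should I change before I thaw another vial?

Go back to 0.1 µL of lipid per well. The lipid-only wells show that the fivefold increase is enough to cause the damage, and a pool at 20 nM total needs no more lipid than a single siRNA at 20 nM. Generic protocol sheets are usually written for tougher cell lines.

Before committing to a full experiment, run one small plate, using your healthy untouched cells if they are still at low passage and subconfluent:

- Test 0.05, 0.1, 0.15 and 0.2 µL per well in triplicate, each with lipid alone, the non-targeting pool and a positive control pool. Include untouched wells.
- Dilute the lipid as a master mix, since these volumes can't be pipetted accurately well by well.
- Restore anything else the sheet changed, particularly the reagent, seeding density and forward versus reverse transfection. Sparse cells receive more lipid each and suffer more.
- Check morphology the next morning, then viability and mRNA at 48 hours. Choose the lowest dose giving at least 70% knockdown with viability above roughly 80% of untouched cells.

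I expect 0.1 µL to solve it. If the cells still look stressed, replace the medium after four to six hours, leave out antibiotics during transfection, and aim for about 50 to 70% confluence. Keep the Opti-MEM volume small too, because its calcium can push keratinocytes towards differentiation.

If lipid alone is still toxic under your exact old conditions, try a fresh tube or lot, or RNAiMAX if you aren't already using it. If the cells recover but one pool knocks down poorly, run a single siRNA that worked before alongside it, which will separate a delivery problem from a weak pool before you consider adding lipid.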